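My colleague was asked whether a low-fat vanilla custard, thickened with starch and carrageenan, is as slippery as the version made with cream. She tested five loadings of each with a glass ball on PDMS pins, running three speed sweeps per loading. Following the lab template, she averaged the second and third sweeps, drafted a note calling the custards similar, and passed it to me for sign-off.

I cannot approve this yet, because the template omits the only sweep made on nearly intact custard. Shear and warmth keep changing the sample, and a thickened low-fat emulsion can lose friction faster than a rich one. An initial gap could have almost closed by sweep 2.

She should restore sweep 1 and, at each speed, take the mean and standard deviation over the five loadings separately for each sweep number. Both custards should then be plotted against log speed in one panel per sweep, including the slowest speeds. Averaging all three sweeps would still blur the comparison. For each loading, she should also calculate the fractional fall in peak friction from first sweep to third, (μ₁ − μ₃)/μ₁.

The template assumes that the first sweep merely beds in the pins. If high friction comes back whenever fresh custard goes onto cleaned, used pins, permanent wear cannot be responsible. If only new pins show the fall, her exclusion is defensible. For now, her note describes only custard that has already been worked.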